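A hasty reader, seeing plant cells grow no better when an auxin-making gene is induced, would call the gene useless. But uninduced cells can already express enough to stimulate growth, so the comparison conceals the benefit. Whenever "off" really means "low", repeating the experiment just repeats the bias.

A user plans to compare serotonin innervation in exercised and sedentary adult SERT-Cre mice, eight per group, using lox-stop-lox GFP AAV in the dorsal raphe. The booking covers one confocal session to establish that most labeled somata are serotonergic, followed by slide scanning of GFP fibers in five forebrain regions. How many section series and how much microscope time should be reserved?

That schedule assumes that an untriggered gene contributes nothing, whereas basal expression across many cells can add up. Infected neurons lacking Cre are the counterpart of the uninduced plant cells. Their axons would be scored as serotonergic, inflating each animal's total by a different amount, and more mice would not remove the excess.

Budget for identifying axons in the targets. Lox-stop-lox and FLEX vectors both leak, and around 1–10% of labeled ascending axons can be non-serotonergic even after a good soma count. Cut at least two series, one for finding fields and one for a 48-hour incubation with antibodies to GFP, serotonin transporter and serotonin. Book confocal stacks for all 80 region-and-animal combinations. Include only fields whose GFP fibers are themselves colabeled, and report colabeled length over total GFP length for each.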